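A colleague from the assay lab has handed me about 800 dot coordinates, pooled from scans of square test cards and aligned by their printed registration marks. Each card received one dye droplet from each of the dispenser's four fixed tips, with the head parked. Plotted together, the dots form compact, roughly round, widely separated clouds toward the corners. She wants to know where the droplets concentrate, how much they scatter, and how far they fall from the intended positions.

My first thought is to fit four centers. Before I do, I should ask where that number comes from, because a fit will hand back as many centers as I request.

That would matter if these were people's recollections of dots on a square. Nobody knows beforehand how many regions attract memory, and they can be elongated or close together near edges and vertices. Four prototypes could undercount them even if placed at the corners. I would need to relay responses from person to person, estimate the settled density, and qualify the count by viewing time and smoothing.

Here, though, each droplet came out of one of four fixed tips. The hardware supplies the count, and each tip has one average landing position, which is exactly what she wants. There is no unknown set of attractors and no faint bias that needs amplifying. The ordinary fit is right.

First I will convert the aligned coordinates to millimeters. Then I will run k-means with k = 4, starting from the intended positions. With clouds this far apart, assignment should be unambiguous, and I can verify it by checking that each card contributes one dot to each group. Any exception sends me back to the scan to look for dust or a missed droplet.

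Next I will calculate each group's mean x and y and subtract the intended coordinates to get that tip's offset. The standard deviation s along each axis gives its scatter, and s/√n gives the standard error of the offset, where n is the number of cards. If she wants tips compared, I will take differences within cards, since droplets on one card share any error in its placement.

Finally I will plot the residuals in dispensing order to check for drift, and send her the four centers with their offsets, spreads and uncertainties.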